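At 500 µM, arsenite makes prostate cancer cells on an androgen blocker form clumps of RNA and protein whether or not their androgen receptor has been knocked down. At about 20 µM, the knockdown cells lag. Severe stress probably overrides the receptor's assistance.

Honeybees trained on a blend can stick out their tongues equally often to each ingredient, until dilution shows that one was learnt best. Strong odours probably trigger even poor memories. In both cases, a generous test conceals a weakness.

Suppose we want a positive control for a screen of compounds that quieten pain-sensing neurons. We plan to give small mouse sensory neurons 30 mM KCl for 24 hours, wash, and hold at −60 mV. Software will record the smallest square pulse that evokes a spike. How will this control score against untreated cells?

The square pulse is generous as the arsenite and strong odour are, though through speed: it probably fires the cell before its reduced sodium current inactivates. Our control may score as inactive, and we would abandon a treatment that works.

To see its effect, we must let inactivation happen, using ramps. Program both shapes for every cell, with 1 s ramps climbing by 10 pA per sweep to 1 nA. Have the software retain ramp failures as censored values whenever steps still evoke a spike, and continue steps to four times rheobase. Expect the control then to show higher ramp rheobase, fewer ramp responders and more single spikers.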